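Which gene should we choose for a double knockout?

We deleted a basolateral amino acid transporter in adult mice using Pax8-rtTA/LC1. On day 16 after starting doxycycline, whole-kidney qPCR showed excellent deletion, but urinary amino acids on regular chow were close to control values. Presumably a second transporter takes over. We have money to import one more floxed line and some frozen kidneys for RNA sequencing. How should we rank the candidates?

Before buying a line, find out whether your supposed backup is the original protein. Stable transporters can linger in tubular cells for weeks after the transcript goes, and on day 16 the cortex could still hold most of its supply.

Use those kidneys to blot membranes from cortex and medulla individually. Divide the normalized knockout signal by the control signal and subtract from one. You want around 0.9 in cortex, which a whole-kidney average cannot establish.

Then rerun the single knockout. Dose all mice with doxycycline (2 mg/mL in 2% sucrose) over days 0–10, boost over days 28–30, and sample urine from cage-habituated animals over days 35–36. Blot their kidneys too, as this timing is borrowed from LAT4 and may not suit your protein.

From day 28, feed half of each genotype 40% casein and half an isocaloric 18% diet, matching induction ages. Regular chow can leave enough reserve to hide a substantial defect.

If the full urinary panel stays normal under load with cortical protein depleted, searching for a partner becomes worthwhile.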